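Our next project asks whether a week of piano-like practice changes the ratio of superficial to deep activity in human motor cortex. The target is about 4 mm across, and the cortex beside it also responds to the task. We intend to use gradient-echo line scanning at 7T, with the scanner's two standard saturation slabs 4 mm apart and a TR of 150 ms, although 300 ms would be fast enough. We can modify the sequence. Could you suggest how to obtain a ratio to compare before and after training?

What stands out is the responsive cortex right beside a target no wider than your slab gap. In human 7T scans, two standard slabs leave a line wider than that gap. Some set-ups give 7–9 mm at your setting, and others need overlap to get even that narrow. Without phase encoding, everything left across the slice sums into the line, so a training effect next door would enter your ratio. Closing the gap sacrifices the target's signal too, and informal scanner experience suggests you would lose much of it by 4 mm.

1. Program four Shinnar–Le Roux bands, using 256 samples, maximum phase, root flipping, and ripples of 0.01% in the passband and 0.1% in the stopband.
2. Separate the inner two by 3 mm. Each is 15 mm thick, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°. For the outer two, use 120 mm, 2.7, 3.8 ms and 120°.
3. Lengthen TR to 300 ms. These bands roughly triple SAR and reach the limit near 200 ms.
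4. At each visit, shim and adjust transmit voltage at the target. Collect phase-encoded FLASH with the bands on and off (0.39 × 0.39 × 3 mm, TE/TR 25/250 ms, 15°).
5. Average ten central profiles across the line. Record full width at half maximum, leakage beyond that width, and centre signal relative to the unsaturated image. In motor cortex on a Siemens Terra, this design gives about 4 mm with leakage largely suppressed. On another scanner, take it as your starting point and tune against the profile.
6. Check SAR and residual fat, then disable phase encoding and run the task.

Use the four-band line at 300 ms for both visits, divide the superficial response amplitude by the deep one, and compare that ratio within each participant.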